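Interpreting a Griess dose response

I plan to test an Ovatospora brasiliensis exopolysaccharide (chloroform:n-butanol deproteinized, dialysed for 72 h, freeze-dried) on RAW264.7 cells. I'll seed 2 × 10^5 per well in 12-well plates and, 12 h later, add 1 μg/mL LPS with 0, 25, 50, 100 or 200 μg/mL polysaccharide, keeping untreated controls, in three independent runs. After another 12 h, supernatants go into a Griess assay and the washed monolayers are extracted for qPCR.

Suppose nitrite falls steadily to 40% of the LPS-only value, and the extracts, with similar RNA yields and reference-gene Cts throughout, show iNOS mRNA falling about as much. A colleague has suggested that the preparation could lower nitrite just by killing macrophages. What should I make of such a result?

A macrophage in this experiment settles for 12 hours, then meets LPS and polysaccharide together. Signalling starts within minutes, iNOS mRNA rises over a few hours, and nitrite accumulates mainly in the second half of the incubation. A cell killed early enough to miss that production would detach or leak and degrade its RNA, contributing little to the washed monolayer.

For killing alone to leave 40% of the nitrite, roughly 60% of the cells would have to be lost. RNA yield would fall substantially, and reference Cts would rise by about 1.3 cycles if equal extract volumes were used. Loading equal RNA masses would hide the Ct shift, but not the lower yield. A cell that only began dying near harvest could retain its RNA, but would already have made most of its nitrite. Moreover, simply removing cells would not lower iNOS relative to the reference gene in those remaining.

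Similar yields with falling iNOS mRNA therefore make killing an unlikely explanation. The result would support a dose-dependent suppression of LPS-induced iNOS expression and nitric oxide production by the preparation, in a largely preserved macrophage population.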